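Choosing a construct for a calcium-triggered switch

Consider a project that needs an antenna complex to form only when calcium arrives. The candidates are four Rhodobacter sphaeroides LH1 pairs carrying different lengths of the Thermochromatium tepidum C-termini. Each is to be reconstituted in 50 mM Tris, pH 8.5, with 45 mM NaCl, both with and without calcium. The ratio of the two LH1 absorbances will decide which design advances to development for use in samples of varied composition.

A ranking by ratio is only as reliable as its denominator. The proposed buffer has an ionic strength of about 0.06 M, calculated as I = ½Σcz² from each ion's molar concentration and charge. At that level, a chimera of this kind can show no calcium-free assembly, although near 0.02 M it assembles weakly and gains only about threefold from calcium. A leaky design could thus win as an apparently perfect switch.

Screen first in the Tris alone, which contributes about 0.014 M. Phosphate is unsuitable because it precipitates the trigger ion. Reconstitute each matched pair in duplicate with and without 5 mM CaCl₂, including a calcium-free sample with 15 mM NaCl to match the added ionic strength. Then repeat the calcium comparison with 45 mM NaCl. Every candidate needs its own test, since a wild-type standard cannot certify the buffer for it.

If a design forms calcium-free LH1 at low salt, reject it as a strict switch, however clean it looks in NaCl. If it gives detectable LH1 only with calcium in both buffers, advance it, specifying the ionic strengths at which no background was seen.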